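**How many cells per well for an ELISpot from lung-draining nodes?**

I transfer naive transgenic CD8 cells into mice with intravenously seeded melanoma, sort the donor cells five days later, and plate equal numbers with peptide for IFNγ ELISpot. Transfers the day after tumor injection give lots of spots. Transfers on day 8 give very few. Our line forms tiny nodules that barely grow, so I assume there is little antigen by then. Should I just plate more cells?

More cells won't tell you why the spots disappeared. An IFNγ ELISpot looks equally blank whether T cells never met antigen or responded without becoming effectors.

The second explanation is quite likely. Even tiny, settled melanoma nodules in lung can deliver enough antigen to trigger naive CD8 cells, most of which then stop short of making IFNγ. The tumor need not be expanding or present in the node. Your next-day wells are probably the odd ones out, boosted by the injection and its dying cells.

Repeat both transfers with dye-labeled cells and add unchallenged recipients. Take extra mice at 24 hours for CD69 staining, then record dye dilution during your five-day sort. Test nodes from transfer and harvest days for a tumor transcript by qPCR, with unchallenged and tumor-spiked nodes as standards.

Baseline CD69 without division would support your antigen explanation. Normal CD69 induction and division with few spots suggests incomplete differentiation, provided IL-4, IL-5, IL-9, IL-10 and IL-17 haven't taken over. Reports from other groups are mixed, so let those controls settle it for your antigen.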